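Can a computer fit create a feature that isn't there? Chemists drawing energy curves through simulation data sometimes fix the noise at the sampling error alone. With no allowance for other discrepancies, the curve chases them and acquires false wiggles.

Crystallographers modelling a half-finished enzyme reaction may impose the product's relaxed shape when it actually retains its just-reacted one. The leftover signal can then pass for a reaction intermediate. In each case, a mistaken assumption resurfaces as an apparent discovery.

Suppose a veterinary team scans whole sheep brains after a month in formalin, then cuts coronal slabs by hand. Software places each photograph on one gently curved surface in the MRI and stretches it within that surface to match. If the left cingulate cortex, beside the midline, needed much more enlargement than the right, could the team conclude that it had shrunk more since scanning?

Here too, one thing is dictated while another is measured, so the measurement inherits any error in what was dictated. The single surface corresponds to the fixed noise or product shape, and the stretching to the wiggles or phantom intermediate. Tissue compared with the wrong depth of the scan could look shrunken.

In human brains, even a flat cut can meet the two hemispheres at different MRI depths, probably because they slide front to back as the cleft between them opens or closes. Sheep have that cleft too, which justifies suspicion, though the size of any shift must be measured.

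The team should register each photograph twice, using a three-dimensional mask to select each hemisphere, and blend the results. Each fit should end by adjusting depth and sideways position together at a few dozen points. Human depth shifts reach about 6.5 mm, so even a 3 mm cap needs testing. If the imposed surface created the asymmetry, it should fade as independent landmarks come into line.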